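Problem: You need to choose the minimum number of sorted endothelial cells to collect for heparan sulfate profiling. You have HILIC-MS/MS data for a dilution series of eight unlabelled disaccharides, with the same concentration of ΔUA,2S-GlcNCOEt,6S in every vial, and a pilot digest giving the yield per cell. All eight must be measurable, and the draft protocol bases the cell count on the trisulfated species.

Check ΔUA,2S-GlcNAc,6S in blanks containing only internal standard before fixing the cell count. The standard closely resembles this analyte and can contribute background that stays constant on dilution. It may therefore need roughly tenfold more material than even the fragile trisulfated species. Evidence is limited, so measure the effect with your lot. Run replicate spiked blanks first, and find s, the standard deviation of each analyte-to-standard area ratio. Estimate each quantification limit as 10s/calibration slope, confirm it with low standards, and divide by that disaccharide's injected yield per cell. Collect at least the largest resulting count.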